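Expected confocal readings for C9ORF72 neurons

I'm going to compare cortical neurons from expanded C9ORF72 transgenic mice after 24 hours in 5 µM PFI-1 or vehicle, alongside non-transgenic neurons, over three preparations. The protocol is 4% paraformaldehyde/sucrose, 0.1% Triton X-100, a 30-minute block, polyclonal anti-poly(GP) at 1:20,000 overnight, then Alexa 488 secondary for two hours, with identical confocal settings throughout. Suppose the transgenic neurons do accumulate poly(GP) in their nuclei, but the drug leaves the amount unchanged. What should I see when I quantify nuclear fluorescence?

Some of your nuclear fluorescence will be background, because a polyclonal antibody can stick to fixed neurons and the cells have a little green autofluorescence of their own. To mislead you, that background would have to swamp the poly(GP) signal or change appreciably with PFI-1. A 1:20,000 dilution after blocking makes heavy nonspecific binding unlikely, and your non-transgenic neurons measure it directly, since they receive both antibodies but lack the expanded repeat. Background common to all groups would reduce the apparent fold difference between genotypes, but it would not create that difference or a drug effect.

I also considered whether PFI-1, as a BET bromodomain inhibitor, could alter chromatin enough to change antibody access or nuclear size, and thus brightness, with no change in the amount of protein. Paraformaldehyde followed by 0.1% Triton and an overnight incubation normally gives good access to nuclear antigens, and poly(GP) offers many repeated epitopes. There is no particular reason to expect a large change in access here. A modest change in nuclear size could shift mean intensity slightly, which you would recognise by recording nuclear area and integrated intensity from the same images.

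You should see nuclear fluorescence clearly above the non-transgenic level in both transgenic groups, with PFI-1 and vehicle about equal. After subtracting the non-transgenic background within each preparation, the PFI-1 to vehicle ratio should be close to 1. The non-transgenic nuclei should give a low but nonzero reading, and the size of the gap between genotypes will depend on how much poly(GP) accumulates. The sound reading would be that poly(GP) is present in transgenic nuclei and is not detectably changed by 24 hours in 5 µM PFI-1.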